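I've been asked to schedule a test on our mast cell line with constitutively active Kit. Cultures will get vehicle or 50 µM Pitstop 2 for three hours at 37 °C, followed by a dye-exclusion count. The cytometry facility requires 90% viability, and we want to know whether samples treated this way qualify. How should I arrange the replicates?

A single pathway is being inhibited, which gives me pause, because traffic barred from one path may take another. With clathrin blocked, mutant Kit can disappear within three hours, probably through raft uptake and degradation. Not every lab sees this, so anyone claiming surface retention should check the mature band, with and without 1 µg/mL filipin.

That loss may well happen in my wells. But it misleads only when a conclusion depends on where Kit is or how much remains. Mine depends on how many cells are alive. Even if losing Kit killed some, those deaths would rightly count against this treatment.

So I need neither filipin nor a blot. I'll use independent cultures on three days, each with paired vehicle and drug wells, count about 400 cells per well, and compare each day's viability with the 90% requirement.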